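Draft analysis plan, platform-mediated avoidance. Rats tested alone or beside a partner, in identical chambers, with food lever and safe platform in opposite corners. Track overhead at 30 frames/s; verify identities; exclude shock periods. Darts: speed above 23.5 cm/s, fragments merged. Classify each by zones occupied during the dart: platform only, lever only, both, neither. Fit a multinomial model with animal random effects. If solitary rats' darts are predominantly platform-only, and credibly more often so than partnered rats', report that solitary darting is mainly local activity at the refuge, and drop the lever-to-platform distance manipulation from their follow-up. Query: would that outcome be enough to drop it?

Identity swaps, shock reactions and repeated sampling of the same rat could each create a false group difference, but the plan handles all three. Identical chambers remove geometry as an explanation, and 30 frames per second is adequate, since a rat at threshold moves under a centimetre per frame.

What remains is whether a platform-only dart means local activity. A dart consists only of the frames above 23.5 cm/s, so its boundaries need not match those of the journey containing it. A rat could leave the lever at a walk, cross the floor below threshold and speed up as it hops onto the platform. It could also spring off the platform and then walk to the lever. Both are full crossings, yet both would be scored platform-only. Even a sprint covering most of the diagonal earns that label if the threshold is first crossed just outside the lever zone.

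Merging fragments repairs brief dips in speed but does not recover slow beginnings or endings. The multinomial model inherits the same labels. If solitary and partnered rats accelerate at different points along an identical route, it could return exactly the proposed result, with high confidence. How often this happens is unknown, but some truncation is very likely because animals need distance to accelerate and stop. It matters here because darts embedded in crossings are the ones most likely to depend on distance.

That outcome alone would therefore not be enough. Using the existing tracks, extend each dart backward and forward to the surrounding pauses, and classify the whole movement by origin and destination. Drop the distance manipulation only if solitary rats' complete movements mostly begin and end at the platform without approaching the lever.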